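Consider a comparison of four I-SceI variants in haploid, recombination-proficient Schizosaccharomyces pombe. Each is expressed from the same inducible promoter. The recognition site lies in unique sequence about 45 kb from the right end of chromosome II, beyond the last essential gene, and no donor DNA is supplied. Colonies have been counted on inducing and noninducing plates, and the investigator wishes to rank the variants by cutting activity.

Survival reports cutting only when a cut kills. Here the chromosome tip is dispensable, and degradation can run some 20 kb inward to a repeat that recombines to acquire a new end. The target disappears, and nearly every cut cell may live. Move the site to an internal locus such as lys1, between essential genes and without nearby flanking direct repeats. Confirm cutting and killing, then divide induced by uninduced colony counts and normalize to a no-site control. Lower survival now means greater activity. Evidence for rescue covers few sites, so check yours by Southern blot soon after induction.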